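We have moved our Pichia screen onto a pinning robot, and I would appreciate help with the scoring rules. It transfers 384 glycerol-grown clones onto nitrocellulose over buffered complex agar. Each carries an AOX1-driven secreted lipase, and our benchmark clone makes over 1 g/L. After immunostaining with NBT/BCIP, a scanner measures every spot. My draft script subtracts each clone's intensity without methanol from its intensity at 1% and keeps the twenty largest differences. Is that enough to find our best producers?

That ranking could throw away your best clones. A strong secretor can stain fully without added methanol, giving a difference near zero, while a modest one goes from pale to dark and wins. Partial derepression after glycerol, hours of protein capture and a saturating stain are the probable causes. A scanner cannot recover differences that the stain has lost.

1. Remove the subtraction of each clone's methanol-free value. Pin empty-vector spots on every membrane and use those as background.
2. Add your benchmark to each array, expecting it to be dark at every dose. Include a known weak secretor if you have one.
3. Pilot an array at 0, 0.01, 0.05, 0.1, 0.2, 0.3 and 1% methanol. Keep the zero plate out of the shared incubator to exclude vapor.
4. Rinse all cells off before probing, as their own phosphatases generate color. Stop every membrane after the same interval, bearing in mind that spots may appear within 30 seconds.
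5. Inspect the empty-vector positions. If they are dark, resolve phosphatase carryover or nonspecific binding before scoring anything.
6. Set the screening dose from the clones that actually respond. Weak secretors should emerge at roughly 0.05–0.2%, making 0.2–0.3% a sensible first choice.
7. Shortlist the darkest clones, including those that are dark everywhere, and treat saturated spots as unranked.
8. Grow the shortlist to matched density and rank it by Western blots of serially diluted supernatants. If there are too many, test whether shorter incubation on the membrane separates them first.

Support for this behavior is narrow, and neither the mechanism nor the role of vapor is settled. Your benchmark on the isolated zero plate will show whether it applies to your arrays. It does not predict methanol-free yields in liquid culture.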